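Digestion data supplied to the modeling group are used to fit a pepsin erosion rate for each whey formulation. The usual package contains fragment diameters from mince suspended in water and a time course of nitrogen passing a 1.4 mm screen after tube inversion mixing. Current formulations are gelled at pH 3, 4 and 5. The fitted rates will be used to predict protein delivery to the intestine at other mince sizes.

Establish what the screen retains before fitting. Sticky pH 3 mince can stay clumped during inversion while equally fine pH 5 mince passes. A model given dispersed diameters would mistake that delay for slow erosion.

1. Run separate imaging and sieving tubes at each time, so that handling does not alter passage.
2. Pour the imaging digest gently into a dish and photograph it at once, undiluted, to preserve clumps. Tilt it to identify pieces that move together.
3. Measure those objects whole, using d = 2√(area/π). Supply the share of area in objects above 1.4 mm, because this reflects what the screen meets.
4. Disperse and rephotograph. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping.
5. Where clumps appear, do not fit erosion from passage alone, since their separation also raises it. Supply free amino groups, pH and mixing conditions to help distinguish the causes.

This imaging scheme has not been validated. Trial it with a nonsticky gel to measure chance overlap.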